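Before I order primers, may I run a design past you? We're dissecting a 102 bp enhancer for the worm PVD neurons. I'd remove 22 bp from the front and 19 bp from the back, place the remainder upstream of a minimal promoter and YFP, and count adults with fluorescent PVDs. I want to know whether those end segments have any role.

Also order full-length versions replacing the 22 bp, the 19 bp and both, with lengths matched exactly. Deletion alone can miss a dependence. The twk-16 enhancer stripped of both flanks labels its neuron dimly, with many others, but substituting either flank turns it off. That is a single enhancer, and the mechanism is unresolved.

Compare your variants and core with the intact element across at least three lines each, scoring PVD and other cells separately. If removal and replacement disagree, don't call the ends dispensable, and map within the full 102 bp.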